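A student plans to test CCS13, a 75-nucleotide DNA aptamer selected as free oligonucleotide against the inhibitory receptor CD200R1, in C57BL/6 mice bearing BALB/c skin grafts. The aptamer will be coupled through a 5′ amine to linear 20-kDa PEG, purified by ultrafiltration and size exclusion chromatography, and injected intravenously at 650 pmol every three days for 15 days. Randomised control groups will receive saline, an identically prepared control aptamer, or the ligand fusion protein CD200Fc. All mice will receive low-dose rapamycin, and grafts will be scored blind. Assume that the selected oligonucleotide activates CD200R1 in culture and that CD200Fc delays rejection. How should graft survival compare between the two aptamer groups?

I'll follow the aptamer from the coupling tube. It starts as roughly 23 kDa of DNA and gains one 20-kDa PEG at its 5′ end. Some stays uncoupled, and some sticks to the ultrafiltration membrane. Size exclusion should separate the much bulkier conjugate from free DNA, and any remaining free PEG is essentially inert. Those losses reduce yield, but not the dose if it is measured on the purified product.

Does the conjugate still bind? It was selected without PEG, so the chain could disturb folding or cover the binding face. Yet similar mass says little about obstruction. This is a flexible, hydrated coil attached at one end, leaving the bases free to pair, and aptamers commonly tolerate that arrangement. A severalfold loss of affinity is possible, but abolition would require something like an essential 5′ terminus, which nothing here suggests.

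Next, 650 pmol, about 15 micrograms of DNA, enters roughly a millilitre of plasma, giving an initial concentration around 0.6 micromolar. That is well above the nanomolar affinities typical of selected aptamers, leaving room for a modest PEG penalty. Some then goes to the liver and kidneys, and nucleases trim it, especially from the 3′ end. PEG slows renal loss without preventing digestion, so I expect pulses of exposure over hours. That may limit the benefit, but an agonist reaching myeloid cells in blood and spleen need not occupy its receptor continuously, particularly with rapamycin also restraining rejection. Nonspecific DNA and PEG effects should be largely shared by the control.

I expect grafts to survive longer with PEGylated CCS13 than with the control aptamer, which should resemble saline plus rapamycin. The likely result is delayed rejection, in the same direction as CD200Fc, although the facts do not establish an equal effect or permanent acceptance.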